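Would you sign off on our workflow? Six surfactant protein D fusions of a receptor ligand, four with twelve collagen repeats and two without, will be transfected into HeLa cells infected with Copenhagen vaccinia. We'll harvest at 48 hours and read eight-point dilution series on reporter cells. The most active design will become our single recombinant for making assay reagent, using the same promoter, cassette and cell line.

A saturated reporter could hide differences between designs, but your dilution series takes care of that. My hesitation is that you eliminate every alternative before seeing any of them produced in its final form. Matching the components of two processes doesn't guarantee matching yields, and a contest scored on total activity can turn on yield alone.

In your case, the remaining change is moving the cassette into the viral genome. Twelve-repeat fusions can look best after transfection yet be scarce in recombinant supernatants, where a collagen-free fusion with a linker clearly beats them. The reason isn't known and the evidence is narrow, so your ligand may differ. But with only one recombinant, you could blame weak output on the ligand when another scaffold would have served.

I'd sign after one amendment: build the better collagen-free design in parallel with the winner, making sure that one of the two you screen has a flexible linker after the coiled coil. Sequence and titre both stocks, infect at the same multiplicity, and harvest both at 48 hours. Repeat your titrations and run a reducing immunoblot against a shared epitope. Faint bands would indicate low yield, whereas normal bands with little activity would suggest faulty function or assembly. Keep the recombinant whose supernatant is reproducibly more active.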